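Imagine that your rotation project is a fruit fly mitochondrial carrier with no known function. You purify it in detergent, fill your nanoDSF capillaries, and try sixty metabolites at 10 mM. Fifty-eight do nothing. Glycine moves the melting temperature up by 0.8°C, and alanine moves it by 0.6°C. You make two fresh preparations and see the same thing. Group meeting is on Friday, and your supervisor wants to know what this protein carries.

You will be tempted to answer, "Small, neutral amino acids." But glycine and alanine can add half a degree to a degree to carriers with quite different substrates, and 10 mM is enough to do it.

Look at what persuaded you. The repeats show that the shift is real, without showing its cause. The hits resemble each other, but similar molecules can share a nonspecific effect. And those fifty-eight negatives? If the true substrate is missing from your plate, a general stabilizer can win by default.

So borrow some other proteins, say the phosphate, dicarboxylate and oxoglutarate carriers. Melt them alongside yours with each hit at 10 and 50 mM, in the same buffer, detergent and lipid. Subtract each protein's melting temperature without compound, and compare at each concentration. The evidence for this effect comes from few carriers, so let your own controls set the scale. A shift well above theirs earns a transport assay. Until you see one, tell your supervisor that you have no convincing candidate and need a broader library.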